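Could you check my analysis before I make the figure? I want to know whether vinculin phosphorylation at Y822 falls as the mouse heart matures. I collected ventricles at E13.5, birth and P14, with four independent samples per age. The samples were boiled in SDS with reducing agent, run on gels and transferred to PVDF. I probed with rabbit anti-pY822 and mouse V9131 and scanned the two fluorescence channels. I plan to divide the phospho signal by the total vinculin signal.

Divide each background-subtracted pY822 band by the total vinculin band in the same lane, just as you planned.

That normalization becomes misleading in fixed sections of developing heart. There, pY822 lies mainly in cytoplasmic puncta that V9131 fails to label, possibly because an altered conformation hides its epitope, so the two channels report different pools. Your samples were boiled in SDS. The protein has been unfolded and separated from its partners, so the V9131 band is a suitable denominator.

1. Confirm with a lysate dilution series that both channels are in their linear range.
2. Box the vinculin band near 117 kDa in each channel and subtract local background. Treat the larger metavinculin band consistently if it appears.
3. Calculate the phospho-to-total ratio for every lane, then divide by the mean E13.5 ratio on that membrane.
4. Compare ages using the independent samples as replicates.

Expect the ratio to decline with age. Label the axis as relative phosphorylation, since two antibodies with different affinities do not give an absolute percentage.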